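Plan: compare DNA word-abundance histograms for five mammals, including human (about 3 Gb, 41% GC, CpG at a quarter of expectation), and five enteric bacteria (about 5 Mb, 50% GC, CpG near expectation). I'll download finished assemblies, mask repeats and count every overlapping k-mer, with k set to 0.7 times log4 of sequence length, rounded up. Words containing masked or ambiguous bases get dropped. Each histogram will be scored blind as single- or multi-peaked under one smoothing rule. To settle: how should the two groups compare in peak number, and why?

I'll start with the word lengths. The rule gives k = 8 for the bacteria and 11 or 12 for the mammals, depending on whether length is taken before or after masking. That means roughly 75 counts per bacterial word and roughly 90 to 360 per mammalian word, enough to resolve broad peaks in both.

In a mammal, each CpG cuts a word's expected abundance about fourfold, and somewhat more relative to a typical word because C and G are the rarer bases. Words therefore fall into classes with zero, one, two or more CpGs, and roughly half of all possible words of this length contain at least one. In the enteric bacteria, the four bases are about equally common and CpG carries no such penalty, so words should gather around one typical abundance.

Could base composition blur the mammalian classes together? At 41% GC, replacing a G or C with an A or T raises abundance about 1.4-fold, which I estimate gives a standard deviation of roughly 1.8-fold within a class. The classes sit roughly five- to sixfold apart, so I expect overlapping but distinguishable peaks. Masking should mainly trim the abundant tail, since CpG depletion also pervades unique sequence.

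I also wonder whether bacterial biases, such as codon usage or avoidance of CTAG, could create a second peak. That would need a large share of words to be shifted sharply. CTAG occurs in only about 2% of possible 8-mers, and codon preferences act in many overlapping ways, so these should give skew or a small shoulder.

I expect the five mammals to be multi-peaked, typically with about three peaks, and the five bacteria to have one right-skewed peak. The cause is mammalian CpG depletion, driven by deamination of methylated cytosine. Colouring the words by CpG count should show each mammalian peak dominated by one class.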